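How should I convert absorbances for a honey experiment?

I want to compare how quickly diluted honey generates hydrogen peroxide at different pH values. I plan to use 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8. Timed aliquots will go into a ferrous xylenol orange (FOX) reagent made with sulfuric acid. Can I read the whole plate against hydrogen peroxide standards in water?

**Best answer**

Find out first whether your five buffers give the same color for the same amount of peroxide. FOX response depends on the sample's buffer and pH, even with acid in large excess. With 440 mM perchloric acid, for instance, a given concentration yields roughly double the signal in 100 mM Tris–HCl at pH 10 as at pH 8.

That behavior is established for cumene hydroperoxide in citrate, Bis–Tris and Tris–HCl with perchloric acid reagents. You have a different peroxide and a different acid, so measure the response in your own system:

1. Freshly dilute hydrogen peroxide to one concentration in all five buffers and in water, in triplicate. Choose a level well above the blank and inside the linear range.
2. Prepare a peroxide-free blank for each of the six.
3. Assay everything with one batch of reagent, using the volumes and development time you will use for the honey.
4. Subtract each solution's own blank, then compare each buffer's mean with the mean in water.
5. Where they agree within the error you can accept, use the blank-corrected water curve. That approval covers only those buffers, this reagent and hydrogen peroxide.
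6. Where they disagree, the first fix to try is a full standard series in that buffer at that pH. Use the same buffer batch and strength as your incubations, and fit only the linear region.
7. Convert each aliquot with its matching curve: concentration = (blank-corrected absorbance − intercept) / slope. Then calculate production per minute.

Step 4 matters most. If one buffer gives more color, a shared curve reports that as faster peroxide production. Extra replicates won't expose the error because they all carry it, and subtracting blanks won't repair a difference in slope. You can't borrow a correction based on pH either, since the identity of the buffer also matters.

Run the comparison before you dilute any honey, and give every buffer that fails it its own curve.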